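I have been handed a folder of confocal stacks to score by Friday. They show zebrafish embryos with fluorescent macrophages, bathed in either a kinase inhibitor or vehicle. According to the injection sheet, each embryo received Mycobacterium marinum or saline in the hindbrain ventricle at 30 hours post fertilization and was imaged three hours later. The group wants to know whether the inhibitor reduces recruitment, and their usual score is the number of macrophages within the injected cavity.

My first decision is where to draw the outline. A cavity count is only useful if the responding cells actually get into the cavity, so is there a reason to doubt that here?

The case I know to watch for is the ear at 4 days post fertilization. Macrophages enter the infected otic vesicle less readily then than at 3 days, and they collect in the tissue around it. That observation is qualitative, but with such images I would add a surrounding band to avoid missing recruited cells.

These injections went into the hindbrain ventricle at 30 hours, with imaging three hours afterward. Counting inside the cavity works for that site, stage and interval, so I have no need for a band.

I will hide the treatment labels, outline each ventricle and step through the slices, counting each macrophage once. For the inhibitor and the vehicle separately, I will subtract the mean saline count from the mean infected count. Then I will report the difference between those net values with its uncertainty.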